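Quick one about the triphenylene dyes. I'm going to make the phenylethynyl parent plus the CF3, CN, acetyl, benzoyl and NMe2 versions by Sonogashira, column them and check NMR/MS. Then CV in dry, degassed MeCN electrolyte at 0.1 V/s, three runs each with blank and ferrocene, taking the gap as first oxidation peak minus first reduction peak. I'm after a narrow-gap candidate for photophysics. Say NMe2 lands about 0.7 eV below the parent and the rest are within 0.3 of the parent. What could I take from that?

The obvious reading is that NMe2 has the narrowest gap, most likely because the strong donor raises the HOMO much more than the LUMO. You'd see that as a markedly easier oxidation with a smaller change in reduction.

Peak potentials are only approximations to orbital energies, and slow electron transfer or follow-up chemistry can move them, especially for an irreversible amine oxidation. But those shifts are typically of the order of 0.1 to 0.2 V, and you're comparing related compounds at the same scan rate in the same electrolyte, so some of the error cancels. That could reshuffle the compounds near the parent, but is very unlikely to erase a 0.7 eV drop or NMe2's lead of at least 0.4 eV over the rest.

So the reading holds, and NMe2 is the one to take into photophysics. The acceptors change the gap only modestly, and I wouldn't rank them finely. Report the values as electrochemical gap estimates, and expect NMe2 to show red-shifted absorption, probably with charge-transfer character.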